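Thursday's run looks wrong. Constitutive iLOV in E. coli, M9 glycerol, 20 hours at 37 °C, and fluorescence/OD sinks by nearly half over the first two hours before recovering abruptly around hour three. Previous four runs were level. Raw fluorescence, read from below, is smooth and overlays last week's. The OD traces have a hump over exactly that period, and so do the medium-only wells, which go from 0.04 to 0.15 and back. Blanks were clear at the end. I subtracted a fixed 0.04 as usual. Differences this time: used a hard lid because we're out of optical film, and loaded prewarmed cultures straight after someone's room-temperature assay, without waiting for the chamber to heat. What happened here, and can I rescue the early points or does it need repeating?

Almost certainly the lid fogged. Warm cultures under a cool lid produced condensation, which inflated OD until the lid warmed and cleared. Your blanks show the same hump, and bottom-read fluorescence was unaffected.

You can probably rescue it. Subtract the mean blank OD at each time point instead of 0.04, then recalculate. Fogging is often uneven, so use the nearest blanks if they disagree. If corrected OD overlays your earlier runs and the ratio is level, keep the points and note the correction. Otherwise, exclude the first three hours or so, and repeat only if you need that window.

Next time, let the chamber reach 37 °C and prewarm the lid. If the reader allows it, set the top 1 to 2 °C warmer than the bottom.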